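Predicting how much chromium cells hold after weeks in chromate seems a matter of extrapolating from the first day. In dividing lung cells, however, the level can settle well below its first-day value, despite fresh doses and reduced growth. Nobody knows why.

Young female fruit flies kept in cold, short days offer a similar surprise. Yolk becomes rare in their ovaries at around three weeks, then returns without rewarming, probably because the arrest weakens. In both cases, a treatment continues while one of its effects recedes.

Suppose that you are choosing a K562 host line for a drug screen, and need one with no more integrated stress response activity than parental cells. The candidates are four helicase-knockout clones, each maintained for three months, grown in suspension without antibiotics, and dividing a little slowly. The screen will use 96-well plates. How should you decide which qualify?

You must judge a condition that has been present for a long time. Its familiar signs may have shrunk by now, here probably through adaptation, although the three cases need not share a mechanism.

| Case | Lasting challenge | What may recede |
|---|---|---|
| Lung cells | Chromate | Chromium burden |
| Flies | Cold, short days | Ovarian arrest |
| Clones | Helicase loss | Stress markers |

You therefore risk approving a stressed clone. Phospho-eIF2α, CHOP and ATF4 target transcripts can all appear normal during weak, chronic activation, however well they respond to thapsigargin. On limited evidence, ATF4 translation is the better test.

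- Introduce a red reporter controlled by ATF4's upstream open reading frames, with GFP on its own copy of the same promoter.
- Measure red/GFP by flow in at least 5,000 cells on four days, relative to same-day parental cells.
- Reject clones with a reproducible excess that falls with ISRIB (500 nM, 24 hours), and use helicase re-expression to learn whether the knockout is its cause.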